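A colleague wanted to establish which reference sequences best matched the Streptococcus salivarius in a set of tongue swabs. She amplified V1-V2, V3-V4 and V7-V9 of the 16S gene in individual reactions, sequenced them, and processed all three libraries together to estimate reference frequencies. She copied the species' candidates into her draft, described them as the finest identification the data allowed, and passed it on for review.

The claim of finest identification needs three more runs, one for each region. Her combined analysis fits abundances on the assumption that regions amplify evenly. If one PCR favors S. salivarius, references amplifying only there can be enlisted to cover the difference, and sequencing mistakes enlist others. Although pooling usually helps, an individual region beats it often enough to check. Evidence on exactly how often is thin.

She should repeat the whole-community fit on each library without changing the settings. For all four runs, she should include every S. salivarius group, however small, apportion each group's frequency equally to its references, and convert these to within-species proportions p. The draft should list exp(−Σ p ln p) for every run and present the candidates from the lowest as tentative.

Should one region win, she should inspect the species' counts across libraries and see whether the extra joint candidates amplify in just one. The favored list still needs support from the remaining regions, preferably backed by full-length Sanger sequencing of a cultured isolate.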